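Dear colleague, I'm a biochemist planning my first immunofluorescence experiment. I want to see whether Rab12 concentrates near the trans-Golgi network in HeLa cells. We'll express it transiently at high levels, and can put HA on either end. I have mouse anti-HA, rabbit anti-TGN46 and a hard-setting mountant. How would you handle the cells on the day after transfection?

Dear colleague, you have a protein that partitions between a soluble phase and a particulate one, and your question concerns just the second. You wouldn't answer that by blotting a whole lysate, since the antibody would report the sum. A cell fixed intact poses a similar difficulty: everything is retained, and an abundant soluble fraction can overwhelm the pattern made by the rest.

In your cells, free Rab12 may fill the cytoplasm so brightly that the Golgi fraction goes unseen, and you would score too little membrane association. Either construct is liable to this. Choose the N-terminal tag to leave the prenylation site alone, but don't expect it to clear the image.

For that, discard the supernatant, so to speak, before fixing. Make 110 mM potassium acetate, 20 mM HEPES at pH 7.2 and 2 mM magnesium acetate, plus a fivefold version, and chill them. Pipetting gently, wash the live cells twice in the ordinary buffer. Add digitonin at 40 µg/mL for 5 minutes on ice to perforate the cell surface. Wash once, soak for 5 minutes in the concentrated buffer, and wash once more. Now fix and stain.

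The evidence is qualitative and other groups' outcomes vary, so fix a sister coverslip without extraction, and check that the treated one loses its diffuse signal without any change in the shape of TGN46.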